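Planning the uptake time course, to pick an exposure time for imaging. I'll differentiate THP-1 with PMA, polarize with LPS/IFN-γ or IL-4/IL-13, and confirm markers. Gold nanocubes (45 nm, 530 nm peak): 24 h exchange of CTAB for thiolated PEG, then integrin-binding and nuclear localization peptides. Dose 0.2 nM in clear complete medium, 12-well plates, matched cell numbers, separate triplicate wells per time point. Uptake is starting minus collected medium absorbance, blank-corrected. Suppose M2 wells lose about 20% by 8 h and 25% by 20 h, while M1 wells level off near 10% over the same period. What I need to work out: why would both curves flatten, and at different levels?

We're measuring disappearance from the medium, so let's first ask whether the gold could vanish without entering cells. Aggregation would lower the 530 nm peak, and it would need to affect a tenth to a quarter of the dose to explain these curves. A 24 h thiol-PEG exchange should protect well against that in complete medium. Both cultures also receive the same suspension, so instability should give similar, continuing losses. Two different plateaus fit it poorly, and an unchanged spectral shape with a stable cell-free well would confirm that it is minor. Even single cubes this dense settle slowly, so we should mix gently and consistently before collection.

Could the cells be running out of particles? We still have 75 to 90% left, with diffusion and settling continuing to deliver them. Yet M2 removal falls from about 2.5 percentage points per hour to 0.4, which points to a cellular limit. Assuming 1 mL and half a million cells, 25% is roughly 60,000 cubes per cell, a heavy but feasible macrophage load. That includes surface-bound cubes, which imaging can distinguish.

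Now we can sketch the curve. Early on, receptors are available and the vesicles are empty. Later, receptors are occupied or internalized, compartments fill, and some particles are recycled outward, so net accumulation slows. IL-4/IL-13 cells generally sustain more endocytosis and have a different integrin and scavenger receptor repertoire, while LPS/IFN-γ tends to dampen this uptake.

So both curves most likely flatten because the cells approach a limiting load or a balance between entry and export, and M2 cells reach about 2.5 times the M1 level because their uptake capacity is greater. We can image at about 8 h, when M2 cells have 80% of their 20 h load, and use 20 h if maximum loading matters more.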